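It is easy to reject a perfectly good cleavage site. You put it in place of the leading segment that keeps trypsin inactive, get little activity after cutting, and blame the site. Yet the discarded segment also supports yield and eventual activity, possibly by helping the protein fold.

You can misjudge a polymerase loop just as easily. Remove it using published boundaries, and the enzyme barely works. But those boundaries can include a hinge residue that grips DNA, and with that residue retained, activity returns. In each case the piece removed had a job nobody was accounting for.

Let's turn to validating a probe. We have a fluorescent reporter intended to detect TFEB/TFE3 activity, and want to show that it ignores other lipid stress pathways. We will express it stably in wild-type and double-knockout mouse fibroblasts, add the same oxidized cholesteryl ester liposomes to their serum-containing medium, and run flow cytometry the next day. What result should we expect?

Our negative control is made by removing something, and we are counting on everything else to carry on. Should a second function fail, we will assign its effect to the first. The two factors are our discarded segment or loop, and their unaccounted job may be sustaining uptake. So we could see dark knockouts with a specific reporter, but also with one that responds to any lipid stress. We might certify a bad probe.

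You couldn't deduce this from the analogy, but these knockout fibroblasts can take in less under fed conditions. Dextran accumulates poorly, and liposomes may add no detectable cholesterol, so the cells can seem unresponsive for lack of cargo. Laboratories disagree on this, which means you must test it.

Before running the reporter, titrate the liposomes in both lines, wash, and measure the cholesterol gain over vehicle per milligram of protein. Confirm that labelled cargo reaches lysosomes. Pick a dose for each line that equalizes the gain. At those doses, a specific reporter should stay at baseline in the knockout, but this lipid may barely activate the factors even in wild type, so check their nuclear entry and include a known activator, such as Torin-1, as a positive control.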